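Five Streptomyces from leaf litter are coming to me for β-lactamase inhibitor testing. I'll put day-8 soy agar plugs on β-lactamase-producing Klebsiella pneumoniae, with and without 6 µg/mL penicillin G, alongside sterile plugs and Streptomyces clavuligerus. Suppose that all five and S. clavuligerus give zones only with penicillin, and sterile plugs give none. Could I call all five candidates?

I'd be judging unfamiliar strains at a strength chosen for a very good producer. Such tests can leave modest activity below threshold, where it passes for none. On these plates, a weak producer can be blank at 6 µg/mL yet active at 60, probably because partly inhibited enzyme still protects the lawn at the lower dose. A strong control wouldn't reveal that, which is why negatives need comparing at 0, 6 and 60.

But that mistake requires an isolate without a zone, and this outcome contains none. All five would already have crossed the threshold, leaving nothing for a higher dose to rescue.

I could therefore take the ordinary reading. Dependence on penicillin argues against a simple antibiotic, and the sterile plugs exclude the medium. I'd list five candidates, pour no further plates, and move to routine confirmation, testing whether methanol extracts block nitrocefin hydrolysis against a solvent control.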